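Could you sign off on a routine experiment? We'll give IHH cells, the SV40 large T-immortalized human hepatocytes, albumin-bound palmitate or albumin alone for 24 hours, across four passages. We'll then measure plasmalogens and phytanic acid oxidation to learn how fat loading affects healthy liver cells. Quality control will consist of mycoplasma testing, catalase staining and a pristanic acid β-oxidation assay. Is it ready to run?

Your quality checks examine different functions from the ones you intend to study. That leaves room for a selective defect: cells can pass every test that bypasses a missing component, while the untreated group is already abnormal in the very thing being measured.

Both of your endpoints depend on enzymes that enter peroxisomes by the PTS2 route, and IHH cells lack its receptor, PEX7. Expect markedly low plasmalogens and α-oxidation even with albumin alone. Catalase uses PTS1, and pristanic acid β-oxidation is preserved, so both checks would pass. With little left to lose, the cells could make palmitate look harmless, and any response would be that of a deficient cell.

Change the cells before you start. Use HepG2 for α-oxidation and control skin fibroblasts for plasmalogens. HepG2 can be very low in plasmalogens, so if you want both endpoints in liver cells, first assay your stock beside the fibroblasts, comparing the ratio of C16:0 or C18:0 dimethylacetal to its corresponding methyl ester.

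Also add thiolase staining to your quality control, so that PTS2 import gets its own test. The IHH finding comes from a single stock, so yours is worth including, but punctate catalase with diffuse thiolase would rule it out as a healthy model.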